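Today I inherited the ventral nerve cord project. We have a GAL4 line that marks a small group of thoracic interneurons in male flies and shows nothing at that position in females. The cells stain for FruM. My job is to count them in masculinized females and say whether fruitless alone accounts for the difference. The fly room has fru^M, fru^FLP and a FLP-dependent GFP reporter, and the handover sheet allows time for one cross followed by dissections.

What will sit opposite fru^M? That choice matters most. A simple outcross gives fru^M/+, and in the brain's Tk-GAL4 neurons that genotype yields an incomplete set, while fru^M over the fru^4-40 deficiency yields the male set. Each has one FruM-producing copy, so I cannot reason from copy number. The mechanism is unknown and the evidence covers one neuronal class, so I need a pilot with both genotypes to see whether my cells behave similarly.

First, I will ask for more time and put fru^4-40 into the reporter stock. Any third-chromosome transgenes may have to be recombined with it. My sufficiency test will be fru^M/fru^4-40 females.

Second, I will raise +/+, +/fru^4-40 and fru^M/fru^4-40 males to reveal effects of the alleles themselves. Females without fru^M give the baseline, and fru^F/fru^4-40 males test necessity. The fru^M/+ females stay in their own column.

Third, I will leave fru^FLP on the shelf. It is hypomorphic, so I could treat it as neither wild type nor null. Otd-nls:FLPo is restricted to the brain and will not serve here. I can use a plain UAS reporter, or a recombinase outside fru that is active in the cord, and recognize the cells by their projections and FruM staining.

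Fourth, I will count cells on each side and compare complete genotypes by ANOVA with Tukey's test. I will log faint cells too, because a neuron can lose its label and still exist. Then I will trace the neurons, register them to a standard nerve cord and compare the volumes of the main projections.

Finally, if heterozygotes fall short but females over the deficiency match males, I will attribute the gap to the allele combination. If both fall short, doublesex becomes a better candidate, as with P1 neurons. Even a perfect anatomical match would leave behavior to be tested separately.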